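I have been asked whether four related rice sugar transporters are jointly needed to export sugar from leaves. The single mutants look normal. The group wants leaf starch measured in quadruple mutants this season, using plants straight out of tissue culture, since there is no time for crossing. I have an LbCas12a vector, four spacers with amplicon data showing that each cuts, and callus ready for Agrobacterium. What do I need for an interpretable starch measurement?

Normal starch would tell me little if one functional allele remained, so I need all eight alleles disrupted in the same plant. That depends heavily on how I express the guides.

My instinct is to order a compact array and let Cas12a process it. In stable rice lines, though, that can leave only a minority biallelic everywhere, even with its own ubiquitin promoter and a ribozyme at either end. Near-complete editing takes a dedicated Pol II cassette combined with ribozymes around each guide. Neither is enough alone, and the reason is unsettled.

1. I will give LbCas12a one strong Pol II promoter and give the guides a separate maize ubiquitin cassette, avoiding a long U6 transcript.
2. I will make four hammerhead-crRNA-HDV units and join them in tandem by Golden Gate assembly. Only a size limit would push me to a shared nuclease-array transcript ending in an extra direct repeat, as it would cost me complete mutants.
3. I will check the design here. Other labs report mixed outcomes, and the support comes from few guide sets in rice callus at 32 °C. Any comparison needs identical spacers and at least 30 independent lines per construct.
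4. I will call every site wild type, monoallelic, biallelic or chimeric, backing up digests with amplicon sequencing.
5. From the fraction f biallelic at all four sites, I will calculate ln(0.05)/ln(1-f), the minimum number of lines for a 95% chance of one such plant. I need several independent mutants, so I will grow more.
6. I will read the alleles before choosing plants, since an in-frame deletion may leave a working transporter.

Only then will I compare starch with that of controls regenerated alongside them. Otherwise, I could dismiss the whole gene family because one surviving copy was doing the work.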